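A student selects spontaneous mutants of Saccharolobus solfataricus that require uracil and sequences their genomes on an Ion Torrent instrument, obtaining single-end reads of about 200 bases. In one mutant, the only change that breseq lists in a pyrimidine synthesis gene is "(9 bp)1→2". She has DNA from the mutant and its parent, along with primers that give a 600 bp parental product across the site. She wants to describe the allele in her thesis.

**Can she write that the gene has gained three codons?**

She cannot yet do so. This organism has many active insertion sequences, which commonly copy a short target as they insert and end up between the two copies. Her reads are too short to span an element, and reads from its interior match copies elsewhere. As a result, breseq may list the duplicated target without naming any element. She should provisionally describe the gene as interrupted.

**How can her existing data settle the structure?**

She should view the reads at the site with their clipped ends displayed. An insertion produces reads passing from the left flank into one end of an element and from the right flank into the other. A real tandem duplication, which remains possible, produces reads holding both copies side by side with unique DNA beyond each.

**What should she expect from PCR?**

A tandem duplication would give 609 bp. An element of, say, 1,200 bp would give 600 + 1,200 + 9 = 1,809 bp. She should allow extension for several kilobases, run the parent alongside, and Sanger-sequence both ends of any enlarged product to identify the element.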